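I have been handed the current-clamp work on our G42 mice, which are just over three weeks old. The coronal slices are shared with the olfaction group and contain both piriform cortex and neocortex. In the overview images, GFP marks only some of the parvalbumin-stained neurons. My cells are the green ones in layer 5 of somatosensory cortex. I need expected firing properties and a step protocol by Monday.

A transgene labels a subset of interneurons, and that subset can change between regions. Sparse labeling in unfamiliar territory can therefore mean another cell type, as with the high-resistance, adapting G42 cells of piriform cortex. My targets, though, are in neocortex, where G42 is known to mark a subset of fast-spiking parvalbumin cells. I can use the standard expectations of roughly 65 MΩ, 0.4 ms spikes and peak rates around 200 Hz. I will step by 50 pA, about 3 mV each, continue well past rheobase and sample at 50 kHz.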